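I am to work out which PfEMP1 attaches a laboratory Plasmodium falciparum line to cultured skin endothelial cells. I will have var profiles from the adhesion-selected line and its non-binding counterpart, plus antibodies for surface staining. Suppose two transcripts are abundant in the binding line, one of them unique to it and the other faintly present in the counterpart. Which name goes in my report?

A quick report would treat the unique transcript and widespread staining as proof of adhesion, which neither shows. In rosetting, a variant can meet both criteria while the real adhesin is one also transcribed weakly in non-rosetting parasites. That is known from one cultured line and isn't established for endothelial binding, so I need to check function in my own system. I will keep both enriched variants, test their domains for binding to the endothelial cells, and compare their antibodies with control IgG for blocking adhesion. I will name the variant those assays support, keeping any binder even if blocking fails.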